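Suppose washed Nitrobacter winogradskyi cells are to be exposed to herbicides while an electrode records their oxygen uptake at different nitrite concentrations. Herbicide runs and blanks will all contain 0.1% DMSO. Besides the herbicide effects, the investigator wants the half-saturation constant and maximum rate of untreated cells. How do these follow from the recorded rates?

Most people would fit the blanks to v = VS/(K + S), with S as nitrite concentration, and report V and K. But suppose solvent multiplies the untreated V by a and K by b. The blanks then follow

v = aVS/(bK + S).

This has the same form, so an excellent fit yields aV and bK without revealing either factor. At low S, the rate approaches (a/b)VS/K, which is unchanged if a equals b. At saturation it approaches aV. Recovering both factors therefore requires complete curves with and without solvent.

In washed Nitrosomonas europaea and Nitrosospira multiformis, both factors are roughly two thirds at this dose. Results differ across labs, and that figure cannot be assumed for a nitrite oxidizer, so measure your own.

Set acceptable ranges around one. Split independent cultures between the two conditions at equal pH and temperature, fit each curve, and calculate a = V(DMSO)/V(none) and b = K(DMSO)/K(none), with confidence intervals. Replicate further if these are inconclusive. Compare herbicides with the DMSO blanks, but take untreated constants from solvent-free curves unless both intervals lie within range.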